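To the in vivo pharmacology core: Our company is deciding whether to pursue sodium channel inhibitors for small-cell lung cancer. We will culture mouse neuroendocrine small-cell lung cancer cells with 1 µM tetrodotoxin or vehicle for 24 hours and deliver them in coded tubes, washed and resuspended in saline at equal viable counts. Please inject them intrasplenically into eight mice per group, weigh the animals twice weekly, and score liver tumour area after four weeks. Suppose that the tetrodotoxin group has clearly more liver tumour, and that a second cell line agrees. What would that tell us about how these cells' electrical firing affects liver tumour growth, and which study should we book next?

One day of exposure is followed by 28 days of growth, and tetrodotoxin leaves its channels within seconds to minutes of washing. The cells should therefore be unblocked before they reach the liver, and virtually all the tumour scored will consist of descendants that never met the drug. Carryover to the mouse doesn't worry me: even an unwashed 100 µL would contain about 32 ng, and washing cuts that by orders of magnitude.

Would I believe the difference? Intrasplenic models are noisy, but coded tubes, equal viable counts and a clear effect in two lines make chance or handling bias unlikely. What it means is less certain. Only a small fraction of injected cells survive the first days, so a change from one to two percent could double the final area with no change in subsequent growth. A lasting change in cell state could also do it.

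I can't even assign a direction to firing. A day of silence can provoke compensatory excitability, so the washed cells might fire more than controls while seeding. More tumour would then fit firing being helpful to the cancer just as well as firing restraining it.

To separate these, I need suppression that begins after seeding and persists. Systemic tetrodotoxin would kill the mice before sustaining comparable block. Inducible Kir2.1 confines silencing to the tumour and lets both groups engraft alike. It also shifts resting potential, so it tests the company's electrical premise without validating a particular inhibitor.

I would conclude, fairly confidently, that pretreatment increases later liver burden, leaving the effect of firing on growth unknown. Book a liver study with doxycycline-inducible Kir2.1, switched on after imaging confirms engraftment and maintained to the endpoint. Compare against a nonconducting channel under identical doxycycline, and verify in fresh tumour slices that firing stays suppressed.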